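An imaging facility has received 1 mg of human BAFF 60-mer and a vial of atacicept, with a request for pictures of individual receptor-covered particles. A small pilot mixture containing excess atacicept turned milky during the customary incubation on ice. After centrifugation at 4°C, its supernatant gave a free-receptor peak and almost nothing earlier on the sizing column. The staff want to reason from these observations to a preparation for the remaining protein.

A chromatogram reports only what was soluble at loading. The mixture contains coated BAFF and surplus atacicept, and on ice the former precipitates almost completely while the latter stays dissolved. Permanent crosslinking would give the same trace, but this precipitate dissolves at room temperature. Rewarming a chilled aliquot distinguishes the two.

If it clears, cold can separate the complex and warmth can recover it. For 2.5 receptor dimers per subunit, use 10–11 mg of atacicept per mg of BAFF, with BAFF near 3 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice, spin briefly at 4°C and retain the pellet, checking the liquid for leftover BAFF. Dissolve the pellet in that buffer at room temperature.

Because cooling brings the precipitate back, the Superdex 200 Increase column, buffer and fractions must also stay at room temperature. Because aggregates elute early too, verify the early peak by gel and negative stain. Expect both proteins, and particles near 340 Å rather than the bare 220 Å.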